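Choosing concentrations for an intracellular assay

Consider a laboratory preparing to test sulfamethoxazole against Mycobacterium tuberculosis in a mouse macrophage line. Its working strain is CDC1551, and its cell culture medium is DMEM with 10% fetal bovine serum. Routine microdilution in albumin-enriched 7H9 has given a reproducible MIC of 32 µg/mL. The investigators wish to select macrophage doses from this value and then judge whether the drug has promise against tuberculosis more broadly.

CDC1551 carries a truncated metH gene. Lacking a functional B12-dependent methionine synthase, it regenerates usable folate through MetE, an enzyme whose production vitamin B12 suppresses. This causes no difficulty in 7H9, which contains no B12. Macrophages, however, appear to supply the vitamin, closing both routes and locking folate in its methylated state. Sulfonamide potency may then rise by one or two orders of magnitude. Routine broth thus understates activity against this strain, while this strain overstates intracellular activity against the species.

Begin by confirming the stock's metH genotype. Obtain a MetH-intact comparator and, where possible, a matched complemented control.

Prepare a base containing, per liter, 4.7 g 7H9, 5 g albumin, 2 g dextrose and 0.85 g NaCl, with 0.2% glycerol and 0.05% tyloxapol. The essential step is to divide it into three portions and test every strain in each. Leave one plain, add 1 µM cyanocobalamin to the second, and add both cyanocobalamin and 1 mM L-methionine to the third. Exclude light. Verify that sensitization occurs in this base, and vary B12 until more no longer alters the MIC.

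Set out doubling drug concentrations from about 0.03 to 64 µg/mL, with approximately 10,000 washed bacteria per well. After seven days at 37°C, score viability with MTT. Accept a series only if its own drug-free control has grown, because B12 can itself deprive defective cells of methionine.

Calculate the shift as MIC without B12 ÷ MIC with B12. A large value is expected only where MetH is defective. A shift retained with methionine weighs against simple starvation.

Finally, enumerate colonies of both genotypes from treated and untreated macrophages at 0 and 72 hours, retaining the serum. Broad conclusions require activity against the intact strain. The mechanism is partly inferred from other species, few tuberculosis strains have been examined, and efficacy in patients does not follow.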